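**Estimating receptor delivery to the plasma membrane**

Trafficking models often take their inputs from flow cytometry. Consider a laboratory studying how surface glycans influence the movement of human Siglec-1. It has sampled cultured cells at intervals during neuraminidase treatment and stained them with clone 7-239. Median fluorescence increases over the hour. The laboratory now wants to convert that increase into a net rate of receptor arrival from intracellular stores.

A delivery rate can be fitted only if fluorescence tracks receptor number throughout the experiment. Here that assumption is unsafe. Siglec-1 binds sialic acids on the same membrane, and this cis masking reduces labeling by 7-239 despite its nanomolar binding. As the enzyme works, receptors already at the surface become easier to stain. The model would count them as new arrivals.

Use clone 7D2 as the approximate measure of abundance. Both antibodies recognize the terminal domain and block ligand binding, but 7D2 staining changes little upon desialylation.

1. Prepare matched enzyme and buffer-only samples for each time point. A workable endpoint is one hour at 37 °C with 0.4 U/ml Clostridium perfringens neuraminidase. Verify that MAL-II lectin staining falls.
2. Titrate both antibodies on treated and control cells. A plateau in the control does not establish complete labeling.
3. Stain with each clone in its own tube, since probes can hinder or enhance one another.
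4. Subtract background from all medians and calculate R = treated/control for each clone.
5. Calculate R(7-239)/R(7D2), an uncalibrated index of unmasking.
6. Confirm that GM3 liposome binding increases and is prevented by blocking Siglec-1. Do not normalize it to 7-239, which would remove part of the effect.

When the index is consistently above one and 7D2 stays nearly level, the data support exposure of existing receptors, and no arrival rate should be fitted to the 7-239 curve. When both signals increase substantially, establish the change in abundance by surface biotinylation and immunoblotting before modeling it.

Support for these clone properties is confined to one overexpressing line, and whether longer staining or more antibody closes the gap is unknown. The paired controls must therefore establish the size of the effect in the cells being modeled.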